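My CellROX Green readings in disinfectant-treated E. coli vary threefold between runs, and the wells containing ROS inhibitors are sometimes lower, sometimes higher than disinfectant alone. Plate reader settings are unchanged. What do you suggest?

My best bet is that the signal is following cell number and disinfectant damage as much as ROS. CellROX Green brightens on binding DNA, so lysis, permeability and loss of efflux all change the reading. On a steep kill curve, small differences in inoculum or dose could easily give threefold variation.

I would work through these in order:

1. Standardise the exposure. Harvest at the same OD600, around 0.3, adjust to a fixed density and dilute the disinfectant fresh. Choose a dose giving no more than about one log of killing, and check it by plating each run.
2. Keep the disinfectant away from the probe. Bleach and peracetic acid can oxidise or destroy dyes, while surfactants alter fluorescence. Neutralise and wash first, accepting that you will then measure ROS produced after exposure.
3. Fix the staining conditions. Use single-use aliquots at 5 µM for 30 minutes at 37°C in the dark, in minimal medium or PBS with glucose. Stagger additions so that every well gets the same time.
4. Check the inhibitors. Thiourea and other reductants can consume oxidising disinfectants directly, while ascorbate and thiols can also generate peroxide. Make them fresh, check the pH and match the solvent across wells, since DMSO is itself a scavenger.

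The quickest diagnostic is one plate containing untreated cells, disinfectant, inhibitor and both together, each in triplicate with matching dye-free and cell-free wells. Include a positive control, such as 100 µM menadione, and read OD too. Changes without cells indicate chemical interference, and changes without dye indicate autofluorescence. If the positive control also varies between days, suspect the staining or culture. If only the disinfectant wells vary, suspect the exposure.

Compare background-subtracted signal per OD with each run's untreated control. If the inhibitor effect still changes direction, it may simply be smaller than your noise. Flow cytometry with a far-red viability stain is then the best fallback, because it lets you exclude damaged cells.

If you use dipyridyl and those wells remain consistently higher, the rise may be real, since it can increase radical signal and killing with a membrane-active agent despite being harmless alone. It protects against some such agents, so check yours by measuring signal and colony counts at 0, 250 and 500 µM, with and without disinfectant.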